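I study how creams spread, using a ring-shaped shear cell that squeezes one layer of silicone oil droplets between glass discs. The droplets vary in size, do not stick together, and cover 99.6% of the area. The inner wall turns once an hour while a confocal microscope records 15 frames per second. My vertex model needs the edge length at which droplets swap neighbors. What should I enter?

Most people would first let the water-filled junctions touch, giving a center separation ℓ = α√((1−φ)/ρ), with α ≈ 2, area fraction φ and ρ droplets per area. But dense, confined droplets can lose a contact abruptly while its flat part is still about one junction width long, even without adhesion. Turning the wall slowly does not prevent this, so that cutoff can make your model yield too late.

Start at about twice the classical separation, then calibrate. Follow many swaps, recording flat length, junction width and junction center separation. Use the separation at the onset of rapid collapse as ℓ, and check it at other frame rates and wall speeds. Measure φ at the droplet equator in every movie.

Next, run quasistatic simulations with your size distribution and strain at several cutoffs. Find which reproduces the droplet elongation at yield, and compare it with the imaged threshold. Trust simulations only below ℓ√ρ ≈ 0.3, a limit you are near. The factor of two rests on limited evidence, so let your measurements decide.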